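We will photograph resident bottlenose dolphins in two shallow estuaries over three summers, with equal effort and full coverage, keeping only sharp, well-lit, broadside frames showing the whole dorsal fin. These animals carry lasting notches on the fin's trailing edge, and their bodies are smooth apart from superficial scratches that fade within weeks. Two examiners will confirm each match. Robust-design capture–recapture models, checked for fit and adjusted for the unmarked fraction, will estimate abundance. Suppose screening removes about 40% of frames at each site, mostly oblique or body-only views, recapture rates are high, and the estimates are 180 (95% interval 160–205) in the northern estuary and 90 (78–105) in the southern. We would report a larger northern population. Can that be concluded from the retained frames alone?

The comparison holds if the retained frames identify dolphins reliably and screening does not hide a substantial part of either population.

Screening removes information as well as poor images, so the first issue is what the discarded 40% could have contributed. Body-only views would matter if some animals carried lasting body marks that identified them when their fins could not. Here the bodies bear only scratches that fade within weeks, which cannot support matching across summers. The durable marks lie on the fin's trailing edge, which every retained frame shows. Oblique views distort those notches, so restoring them would invite matching errors.

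Screening could also select for behavior, favoring animals that surface broadside near the boat. Equal rejection rates alone would not exclude this. However, losing frames mainly lowers capture probability, which the models estimate, and full coverage, high recapture rates and checks of fit weigh against severe unevenness. Erasing the difference would require about half of the southern population to be effectively invisible over three summers, with no similar loss in the north.

Reliance on notches leaves out clean-finned animals, but the unmarked fraction is adjusted for. New notches could split one identity into two, although sharp whole-fin images and two examiners limit this, and enough splitting to double an estimate would be hard to reconcile with high recapture rates. Temporary absence is accommodated by the robust design, and the animals are resident.

Sampling error remains. The intervals imply standard errors of about 11 and 7, giving a difference of 90 animals with an approximate 95% interval of 64–116, well clear of zero.

The retained frames are therefore sufficient. The northern population can be reported as larger, at roughly twice the size of the southern over the study period.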